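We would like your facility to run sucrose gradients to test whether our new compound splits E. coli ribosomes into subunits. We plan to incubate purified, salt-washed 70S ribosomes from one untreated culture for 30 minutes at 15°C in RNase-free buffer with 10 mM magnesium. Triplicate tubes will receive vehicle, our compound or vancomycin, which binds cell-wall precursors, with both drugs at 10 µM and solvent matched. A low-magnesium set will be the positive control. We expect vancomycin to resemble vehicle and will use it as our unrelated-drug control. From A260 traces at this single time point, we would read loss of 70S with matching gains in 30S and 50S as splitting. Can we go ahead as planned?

Let's start with vancomycin, since an unrelated drug is only useful if it really leaves ribosomes alone. In living cells, blocking wall synthesis could alter ribosome profiles through stress and growth arrest. Your ribosomes come from an untreated culture and are purified, though, so that route is absent. Could it act directly? It is a mildly cationic glycopeptide known to self-associate at high concentrations, so sticking to RNA is conceivable. At 10 µM against a thousandfold excess of magnesium, I would not expect appreciable aggregation or magnesium displacement. It should resemble vehicle.

The same arithmetic helps with your compound. Even if it chelates magnesium, 10 µM cannot remove enough to split ribosomes that way. Solvent effects are covered by matching, and degradation is unlikely during a short, cool incubation in RNase-free buffer. Precipitation could lower the 70S peak, but it would not give the matching subunit gains you require.

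What about the gradient itself? Pressure during centrifugation can separate loosely coupled ribosomes, and salt-washed preparations often contain some free subunits. Vehicle tubes will show that background, while the low-magnesium set shows that these particles can dissociate and that we can resolve the products. Using one preparation makes the triplicates technical replicates, which is adequate for asking whether the compound acts on it.

The remaining possibility is a missed effect. Ten millimolar magnesium favours association, 15°C may slow splitting, and a weakly bound compound could be left behind during the spin. Those features would limit a negative result to the conditions tested, but they also give you a stable 70S baseline against which a positive result is convincing. A single time point is enough because you are not claiming a rate, or distinguishing active separation from trapping of subunits that part spontaneously.

I am confident that the controls and readout suit the question you are asking, so yes, we can run the gradients as planned.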